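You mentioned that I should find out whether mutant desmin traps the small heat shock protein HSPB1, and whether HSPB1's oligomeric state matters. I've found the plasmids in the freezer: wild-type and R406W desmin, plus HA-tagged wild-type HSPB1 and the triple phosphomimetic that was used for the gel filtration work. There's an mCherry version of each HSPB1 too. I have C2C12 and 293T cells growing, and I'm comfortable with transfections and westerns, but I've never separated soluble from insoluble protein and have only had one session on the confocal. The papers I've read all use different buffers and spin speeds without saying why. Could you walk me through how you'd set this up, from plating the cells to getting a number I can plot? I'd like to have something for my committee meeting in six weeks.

I'd measure the percentage of HSPB1 that pellets with desmin, starting in 293T because they transfect well. Use the HA constructs, since mCherry can disturb oligomerization.

Seed 400,000 cells per well in six-well plates. Next day, transfect six combinations: empty vector, wild-type desmin or R406W (1 µg), each with wild-type or phosphomimetic HSPB1 (0.25 µg). Keeping HSPB1 low stops excess soluble protein from hiding the trapped pool.

At 48 hours, rinse with PBS and scrape into 200 µL of cold 50 mM Tris pH 7.5, 150 mM NaCl, 1% Triton X-100 and 2 mM EDTA, with protease and phosphatase inhibitors. Triton leaves filaments intact, whereas harsher buffers can strip off bound chaperones. After 20 minutes on ice, save 20 µL as input and spin the rest at 16,000 g for 15 minutes at 4°C, which pellets filament networks and aggregates but leaves free oligomers soluble. Point the hinges outward so you can find the tiny pellets.

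Keep the supernatant, wash the pellet once, and dissolve it in 240 µL of 1x sample buffer, sonicating and heating. Add 60 µL of 4x buffer to the supernatant so the volumes match. Load equal volumes and blot for HA, desmin and GAPDH, which should stay soluble. From unsaturated HA bands, plot 100 × pellet/(pellet + supernatant) for three independent transfections.

Wild-type desmin will pellet too, so also compare pellet HA per unit of pellet desmin. An increase with R406W supports trapping. A difference with the phosphomimetic suggests oligomeric state matters, though the added charges could affect binding directly. If HSPB1 pellets heavily without desmin, reduce its DNA. If none ever pellets, try 0.5% Triton.

Allow one week for a pilot and three for repeats. In week five, stain transfected C2C12 for desmin and HA to see whether they share aggregates in muscle cells, booking confocal help now. That leaves a spare week, and the blots alone will make a committee figure.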